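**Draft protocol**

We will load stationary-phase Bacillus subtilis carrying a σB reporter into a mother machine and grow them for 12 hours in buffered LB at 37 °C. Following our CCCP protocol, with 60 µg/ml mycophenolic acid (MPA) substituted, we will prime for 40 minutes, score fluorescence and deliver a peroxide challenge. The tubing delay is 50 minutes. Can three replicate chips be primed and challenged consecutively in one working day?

**Comments**

Leftover stationary-phase σB activity is the obvious worry, but 12 hours allows uniform exponential growth.

The booking depends on something else: a waiting time has been carried over to a different stimulus. When preparation runs slower than the schedule assumes, the next step finds the system unready, and it appears incapable. Some mutant mice seem impossible to rescue with an implantation signal given on the normal day, simply because their uteri become receptive a day late.

Here peroxide would reach cells that had scarcely induced σB. Three replicates would agree, and would wrongly suggest that MPA cannot prime.

CCCP at 40 µM gives a short-lived response, half-maximal in about 20 minutes. MPA takes about 190 minutes to get halfway and then remains high, probably lagging because it works through guanine nucleotide depletion. Allow a day per chip, and revise as follows.

1. Run MPA alone, imaging every 10 minutes for at least 10 hours.
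2. Place the challenge where induction stays above 90%, provisionally at seven hours.
3. Switch pumps at −50 and +370 minutes, so that MPA arrives at 0 and peroxide at +420.
4. Check that the mean trace is flat from +360 to +410, then average those frames for each lineage and subtract its pre-stress baseline.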